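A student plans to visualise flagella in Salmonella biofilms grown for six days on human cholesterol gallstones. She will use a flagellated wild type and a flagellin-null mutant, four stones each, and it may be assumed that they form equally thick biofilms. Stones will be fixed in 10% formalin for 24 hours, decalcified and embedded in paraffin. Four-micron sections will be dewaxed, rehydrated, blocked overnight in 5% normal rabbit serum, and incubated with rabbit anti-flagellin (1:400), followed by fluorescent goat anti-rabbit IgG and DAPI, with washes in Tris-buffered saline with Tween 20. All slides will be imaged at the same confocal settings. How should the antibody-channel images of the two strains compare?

A bacterium on the stone is killed and crosslinked early in fixation, so its flagellin should largely stay in place. It then passes through alcohols and clearing solvent, which dissolve the cholesterol beneath it. The biofilm may collapse or detach, but this affects both strains, and retained fragments can still be stained.

After rehydration, the section spends a night in rabbit serum containing, at 5%, roughly 0.5 mg/ml IgG. These molecules adsorb to cells and matrix, and some may recognise enterobacterial surface antigens. Washing removes loose IgG but leaves a coating. The much more dilute primary antibody then adds rabbit IgG wherever flagellin is accessible.

An arriving goat anti-rabbit molecule cannot distinguish the primary antibody from the blocking IgG, so it binds both. The mutant, with equally thick biofilm, offers just as much surface for this coating, which is likely to rival or swamp the flagellar signal.

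Formalin and residual bile pigment could also fluoresce. However, they would need to approach the brightness of antibody labelling to matter, and should be a smaller contribution that an unstained section would reveal.

Both strains should therefore show widespread, broadly similar fluorescence wherever biofilm survives, with at most a modest excess in the wild type. The images will not reliably locate flagella. The student should block with normal goat serum or BSA on fresh sections, and include a no-primary control, which would itself fluoresce under the original protocol. With that change, the wild type should show flagellin staining and the mutant only DAPI and faint background.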